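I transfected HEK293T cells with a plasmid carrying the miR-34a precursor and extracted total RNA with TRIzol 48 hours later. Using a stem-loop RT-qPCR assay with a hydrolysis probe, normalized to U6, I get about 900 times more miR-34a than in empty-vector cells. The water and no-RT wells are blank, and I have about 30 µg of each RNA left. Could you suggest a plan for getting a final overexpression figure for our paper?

Hold that figure until you have removed the plasmid DNA. It survives TRIzol extraction, and DNA encoding the precursor can register as mature miRNA even with a probe. Most of this signal requires reverse transcription, probably because the enzyme also copies DNA, so **your blank no-RT wells cannot exclude it.**

1. For each sample, including empty vector, mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. Prepare a matched mock tube without DNase.
2. Incubate both at 37°C for one hour. Add EDTA to 5 mM to protect the RNA, heat at 75°C for 10 minutes and chill on ice.
3. Remeasure the concentrations and dilute to 2 ng/µL. Use 5 µL per 15 µL reverse transcription, then run replicate qPCRs.
4. Calculate ΔCt = Ct(miR-34a) − Ct(U6). Fold inflation is approximately 2^(ΔCt treated − ΔCt mock), so a three-cycle difference would mean eightfold inflation. A value near one, within replicate error, suggests that DNA contributes little.
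5. Take RNA-free plasmid through the whole procedure, with and without DNase. Signal that disappears on treatment confirms both susceptibility and successful digestion. The effect varies widely and is documented for only a few assays, so you need your own check.
6. Calculate overexpression from treated samples only, as 2^(ΔCt empty vector − ΔCt miR-34a plasmid).

A few smaller choices also matter. Confirm that ΔCt is constant around 10–20 ng of input, since more RNA can lower apparent expression against U6. If target and reference share a reverse transcription, mix the primers fresh and verify agreement with separate reactions. Finally, target the dominant 3′ variant, but do not call the result variant-specific, because variants differing by one or two nucleotides are also detected.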